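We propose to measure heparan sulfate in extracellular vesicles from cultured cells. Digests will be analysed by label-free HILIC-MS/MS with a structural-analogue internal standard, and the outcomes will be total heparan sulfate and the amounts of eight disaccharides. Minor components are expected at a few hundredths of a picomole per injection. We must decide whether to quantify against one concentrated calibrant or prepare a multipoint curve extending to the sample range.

The choice will follow a check of each channel's background, since neither calibration can recover a signal lost in it. With pure disaccharides spiked with ΔUA,2S-GlcNCOEt,6S, ΔUA,2S-GlcNAc,6S can become unmeasurable at levels where the others, including the trisulfated species, remain measurable. The internal standard probably contributes background, although the evidence is limited. We will treat this as a risk for our vesicle assay and will not infer overall sensitivity from the trisulfated peak.

The first injections, preceding all concentrated standards, will be a solvent blank and the internal standard alone at working concentration. A mixture supplying 0.025 pmol of each disaccharide will follow, unspiked and spiked. Each will be run in triplicate, and all eight channels will be reviewed. Both blanks will be repeated whenever the lot changes.

Analyte signal restricted to the spiked blank will prompt us to try a smaller spike, another lot or alternative transitions, and then recheck background and precision. Signal in both blanks will prompt a search for carry-over or contamination. Given clean blanks, a response reduced by spiking will be investigated as ion suppression. A response that is poor even unspiked will be investigated for sulfate loss, adducts, adsorption and weak ionisation. Clean blanks and a measurable spiked mixture will leave the method unchanged.

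For channels with residual background, replicate spiked blanks will determine the reporting limits, and blank-level values will be reported as not detected. Blank subtraction will not justify reporting below those limits, because the noise survives it. A small background in one minor component matters little to totals in ample material, but our material is scarce, so we will check its share of the total.

We will use the single calibrant only if the response is proportional across the range and each analyte is far above the spiked blank in both calibrant and samples. Otherwise, we will use the multipoint curve with a separate reporting limit for each disaccharide.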